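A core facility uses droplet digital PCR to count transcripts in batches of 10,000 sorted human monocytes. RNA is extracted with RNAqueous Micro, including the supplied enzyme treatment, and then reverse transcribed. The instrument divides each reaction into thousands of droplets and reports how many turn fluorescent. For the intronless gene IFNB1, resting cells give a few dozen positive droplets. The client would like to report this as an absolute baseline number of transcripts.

Templates enter droplets at random, so a positive fraction p implies λ = −ln(1 − p) templates per droplet. Droplets cannot distinguish cDNA from genomic DNA, which means λ = λ(cDNA) + λ(genomic). Absolute counting therefore counts contamination too.

The supplied DNase does not ensure that the second term vanishes. RNAqueous Micro can leave DNA, some persisting through another digest. Extract instead with RNeasy Plus Micro, whose gDNA Eliminator column alone removes nearly all of it from small samples. Support for this choice is limited to a little zebrafish work, so measure the residue in monocytes.

Without reverse transcription, only the genomic term remains. Its expected count is proportional to genomes per reaction multiplied by target copies per genome. A tenth of a genome will usually give no single-copy positives, yet still contains many Alu repeats.

Accordingly, run 2 ng of untranscribed RNA against Alu and an ordinary gene. Include no-template wells, since reagents often carry human DNA. Slight Alu signal above those wells alone indicates traces. If the gene is also positive, apply heat-labile DNase and recheck before reporting a baseline.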